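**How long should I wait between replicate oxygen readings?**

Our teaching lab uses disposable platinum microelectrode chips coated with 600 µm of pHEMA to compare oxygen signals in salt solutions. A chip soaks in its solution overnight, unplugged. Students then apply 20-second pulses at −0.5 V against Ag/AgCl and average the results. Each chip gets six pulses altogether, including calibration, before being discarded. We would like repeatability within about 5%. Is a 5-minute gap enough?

Waiting a few minutes for oxygen to diffuse back is the usual choice, and it is the right one for your class. Five minutes is a sensible starting gap.

That reasoning becomes inadequate in long recordings, where hundreds of pulses beneath thick pHEMA can progressively inflate the current. Your chips receive only six in their whole life. The approximate gain of 0.1% per pulse is not firmly established, but it would total well under 1% here, comfortably inside your tolerance. Spacing the replicates an hour apart would only waste the afternoon.

Have the students leave the electrode at open circuit between readings, keep the temperature steady and average the final 5 seconds of each pulse. They can then report the mean and standard deviation of the replicates. If later readings are consistently smaller than the first, extend the rest to allow fuller replenishment.

Whenever a chip moves to another solution, including the calibration solution, allow well over an hour for the gel to equilibrate before reading it.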